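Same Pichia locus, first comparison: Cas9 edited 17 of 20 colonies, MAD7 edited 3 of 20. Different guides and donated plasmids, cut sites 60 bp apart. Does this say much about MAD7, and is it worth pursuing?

It says little about MAD7 itself. The gap is too large for chance, but you compared two whole systems with one guide each, and guides 60 bp apart can differ this much. Promoters, guide processing and nuclear localisation may differ too.

Three edits suggest MAD7 works, so I'd give it one more round if you need T-rich PAMs or its licensing terms. Otherwise, keep using Cas9.

Sequence the MAD7 plasmid and check its localisation signal. SV40 suits Cas9 but often serves human-codon MAD7 poorly in Pichia, so if you have that pairing, try the K. phaffii Set7 signal alongside it. Then test three or four guides with TTTV PAMs, ideally in the Cas9 backbone with a suitable crRNA cassette. Targeting ADE2 lets you score red colonies by eye. If you use a repair donor, check that it destroys each target and that its arms suit both cuts. If every guide stays poor, look at expression, codon version and guide processing.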